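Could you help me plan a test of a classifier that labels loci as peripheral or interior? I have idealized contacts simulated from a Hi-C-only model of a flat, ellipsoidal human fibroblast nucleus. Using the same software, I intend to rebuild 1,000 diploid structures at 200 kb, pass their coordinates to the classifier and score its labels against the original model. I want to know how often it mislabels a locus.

Your error rate will describe the classifier only if the rebuilt coordinates are right, so begin with the reconstruction. In your setup, the customary removal of contacts below about 1% distorts radial positions, and the classifier would take the blame. A contact between chromosomes may occur in just a handful of structures, yet such contacts together constrain where chromosomes lie. An interchromosomal probability cutoff of 0.002 recovers the reference positions, whereas 0.008 loses too many restraints.

1. Separate the interchromosomal cutoff from the intrachromosomal one, and set its final value to about 0.002. Retain those contacts even though the rarest are expected in only two of your structures.
2. Introduce contacts in rounds, most probable first, letting each round converge.
3. Continue to the last round even if restraints are already satisfied and distances within chromosomes look sensible. Neither tells you that loci are at the correct depth.
4. Compare the rebuilt radial positions with your reference.

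Then score the classifier on the population finished at 0.002.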